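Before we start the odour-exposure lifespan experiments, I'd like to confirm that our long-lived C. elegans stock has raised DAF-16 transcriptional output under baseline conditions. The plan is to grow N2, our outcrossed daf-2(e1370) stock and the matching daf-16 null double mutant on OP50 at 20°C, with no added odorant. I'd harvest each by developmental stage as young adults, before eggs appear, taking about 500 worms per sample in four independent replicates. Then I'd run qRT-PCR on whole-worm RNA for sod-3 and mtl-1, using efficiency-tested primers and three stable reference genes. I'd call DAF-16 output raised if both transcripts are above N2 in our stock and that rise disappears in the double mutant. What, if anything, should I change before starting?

You are comparing daf-2(e1370) with N2 using two DAF-16-responsive genes, and the double mutant tests whether any rise depends on DAF-16. On its face, that is the right experiment for the claim.

Were it to mislead you despite clean technique, I would look first at whether the worms were really comparable. The daf-2 animals develop more slowly, so a harvest at a fixed time could compare different stages, with different numbers of embryos diluting the somatic RNA. But you are harvesting by stage, before eggs appear, which removes most of that problem. Some difference in germline size may remain, though it is unlikely to mimic the large induction expected for both transcripts. Any dauers that form at 20°C are easily distinguished from young adults.

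A false negative could arise if 20°C were too permissive for this temperature-sensitive allele. However, e1370 is long-lived at that temperature, and I would expect both targets to respond. Starvation or prolonged handling could activate DAF-16 in N2 and narrow the gap, but fed cultures and an ordinary prompt harvest give little reason to fear that.

Other regulators can influence sod-3 and mtl-1, which is why requiring the rise to disappear without DAF-16 matters. Three stable reference genes and tested primers make a normalisation artefact unlikely, while four independent replicates of 500 worms should be ample for changes of several fold. Whole-worm RNA will not tell you which tissue responds, and two genes do not represent every target, but your baseline confirmation needs neither. If the double mutant falls below N2, that still fits, since wild-type worms have some DAF-16 activity.

I would change nothing, so run it as written and keep your stated criterion. I am confident the design can answer your question, and I expect both transcripts to be raised in your stock and to return to N2 levels or lower in the double mutant.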